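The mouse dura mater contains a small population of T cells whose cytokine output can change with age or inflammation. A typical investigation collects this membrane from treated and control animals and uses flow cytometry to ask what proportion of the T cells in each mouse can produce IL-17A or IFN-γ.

For this tissue, stimulation should precede digestion. Conventional protocols activate a prepared suspension, but dural cells handled that way are reported to have markedly lower viability. Sparse survivors give imprecise frequencies and may misrepresent the original population.

Dissect the membrane in ice-cold PBS and incubate it whole for 4 hours (37°C, 5% CO₂). Use RPMI supplemented with 10% serum, 10 mM HEPES, PMA (20 ng/mL), ionomycin (1 µg/mL) and working-strength brefeldin A. Only then digest it, for 30 minutes at 37°C, with collagenase D (2.5 mg/mL) and DNase I (125 µg/mL) in 1 mL RPMI containing 2% serum and 10 mM HEPES. Disperse the tissue, pass it through a 70 µm strainer and wash twice in cold PBS. Apply viability and surface stains before fixing, permeabilizing and labeling cytokines.

The benefit has not been quantified, and its mechanism is unproven. New users should test both orders on matched duras, recording cytokine signal, viability and absolute live CD4+ yield, because disintegrated cells escape viability dyes. Spleen and colon are still stimulated as suspensions.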